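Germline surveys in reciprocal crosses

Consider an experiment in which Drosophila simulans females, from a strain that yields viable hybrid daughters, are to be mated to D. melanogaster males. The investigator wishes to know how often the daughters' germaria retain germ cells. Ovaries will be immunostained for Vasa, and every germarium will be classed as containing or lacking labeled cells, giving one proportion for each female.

An unlabeled germarium is evidence of cell loss only if the antibody can detect the cells concerned. The widely used DSHB rat monoclonal binds melanogaster Vasa but not that of simulans. In the opposite cross, with melanogaster Hmr^2 mothers and simulans w.501 fathers, it overlooks germ cells up to and including stage 3. Later chambers stain, so the preparation looks successful while loss is exaggerated.

It is not known whether this also happens with simulans mothers. A laboratory that has an antibody recognizing both proteins should use it regardless, after confirming that it labels germaria of each parental species. Imaging conditions should be chosen on hybrid germaria.

A laboratory with only the monoclonal should combine it with anti-alpha-spectrin and process a few hybrid and pure melanogaster ovaries side by side. Spectrosomes and fusomes identify the early germ cells to examine. When these cells are dependably Vasa-positive in both samples, the survey can proceed with the monoclonal. When both are negative, the protocol needs correcting. When only the hybrid cells are negative, the antibody must be replaced.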